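When a score responds to something besides its target, groups that differ in that extra thing seem to differ in the target.

Consensus land cover scores reflect both vegetation and agreement among source maps. Where maps disagree, the score is spread thinly across classes, so a species living there can appear to shun forest, grassland and cropland alike.

Fluorescence anisotropy detects a protein by the slower tumbling of a bound probe. Nucleic acids in cell extracts also raise the reading, probably through viscosity, so an extract can show apparent binding without any target.

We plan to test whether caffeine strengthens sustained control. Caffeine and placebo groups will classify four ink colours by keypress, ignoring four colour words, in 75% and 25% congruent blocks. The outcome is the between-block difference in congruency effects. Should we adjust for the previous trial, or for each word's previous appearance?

This outcome also has a second source, which could create a group difference by itself.

| Score | Intended meaning | Extra input |
|---|---|---|
| Land cover | Habitat | Map agreement |
| Anisotropy | Binding | Nucleic acids |
| Block difference | Control | Repeated word-response pairings |

Repeats favour congruent trials in the 75% block. If caffeine increased their benefit, it would seem to strengthen control. Nucleic acids can be digested away, but repeats are built into this design and must be modelled.

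Choose the word's previous appearance. A word retrieves its last response even from several trials earlier, which previous-trial adjustment misses. This can explain the entire block difference, though results differ among labs, so check. Before exclusions, code response match as ±0.5 within participant and block. Add match and match by group, then see whether the congruency-by-block-by-group interaction remains.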